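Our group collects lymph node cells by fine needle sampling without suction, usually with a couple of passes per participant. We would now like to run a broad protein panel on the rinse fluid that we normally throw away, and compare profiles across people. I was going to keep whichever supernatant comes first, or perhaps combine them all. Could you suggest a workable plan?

Build the analysis around the second pass's first rinse. Each needle supplies so little material that recovery is a major constraint, and the first pass is apt to give thinner, less uniform profiles. Combining everything would dilute your best tube with weaker ones.

At collection, use two fresh 23G needles on the same node, and rinse each into four tubes with 1 mL of ice-cold PBS per tube. After five minutes at 400 g, pool the cells and freeze the fluids individually at −80°C.

Your chosen tube may be reddish. Record that, and let a control tell you what blood contributes. Take finger-prick blood into an identical needle, expel it with 1 mL of PBS, and process it the same way. Using a common detection rule, count the proteins found only in the aspirate.

This default has only modest support, from healthy cervical nodes. Try both first rinses in a pilot, judging that count, overall signal, and correlation between participants, especially if you use other sites, other gauges, or diseased nodes.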